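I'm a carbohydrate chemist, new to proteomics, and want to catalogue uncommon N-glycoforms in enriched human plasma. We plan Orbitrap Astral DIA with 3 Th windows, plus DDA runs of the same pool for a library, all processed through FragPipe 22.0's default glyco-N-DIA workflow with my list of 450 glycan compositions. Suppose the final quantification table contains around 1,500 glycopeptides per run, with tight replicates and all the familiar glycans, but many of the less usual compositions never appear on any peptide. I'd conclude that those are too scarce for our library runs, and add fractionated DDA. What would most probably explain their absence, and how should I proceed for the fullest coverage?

Scarcity is plausible, since DDA favours abundant precursors and some of the 450 compositions may not occur in plasma. But I am looking at the final table, and a glycan discarded during processing would look exactly like one never detected. Tight replicates only vouch for the survivors. Enrichment bias or a limited precursor range could remove some, though I'd expect those losses to follow size or hydrophilicity.

So where could software distinguish familiar glycans from unfamiliar ones? MSFragger searches the custom list as mass offsets, and compositions are assigned afterwards, so unusual entries should be identifiable. The identifications then pass through EasyPQP to build the library that DIA-NN quantifies. EasyPQP ordinarily annotates modifications by matching their masses to Unimod, which contains the common glycans but only part of the possible composition space. A correctly identified glycopeptide without a matching entry could therefore disappear at conversion. That would remove a composition from every peptide at once, however abundant it was, and fractionated DDA would feed into the same filter.

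I can separate these explanations without instrument time by comparing the compositions in psm.tsv with those in the library and final report. Confident identifications that vanish downstream, particularly those lacking Unimod entries, would implicate the handover. Compositions already absent from the search results would leave scarcity in play.

For recovery, 3 Th windows are close to DDA isolation widths, so the DIA spectra should be directly searchable with a glycopeptide engine, bypassing the library altogether.

My leading explanation is loss during library conversion, probably through Unimod matching, although I'm not certain how this exact release handles unmatched masses. I would hold off on fractionation and make that file comparison first. Then I'd build the catalogue from direct searches of both DIA and DDA runs against all 450 compositions, with peptide and glycan FDR control, and quantify in Skyline using explicit glycan masses.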